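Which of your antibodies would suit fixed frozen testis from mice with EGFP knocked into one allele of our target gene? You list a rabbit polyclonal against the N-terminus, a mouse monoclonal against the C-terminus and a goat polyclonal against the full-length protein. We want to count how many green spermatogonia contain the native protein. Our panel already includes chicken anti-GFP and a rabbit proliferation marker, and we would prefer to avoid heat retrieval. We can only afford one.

The goat polyclonal is the best fit for your panel. The rabbit antibody would clash with your proliferation marker, and the mouse monoclonal needs an anti-mouse secondary that also detects endogenous IgG in testis. Polyclonals also tend to tolerate fixation better, although that doesn't guarantee staining without retrieval, so check for frozen-section validation before ordering.

Check your allele's sequence before buying too, since a design described as inserting EGFP at the start codon can still retain native codons. If you have no junction sequence, amplify from the 5′ UTR into EGFP, then sequence and translate the product. If no native coding sequence is expressed from that allele, go ahead with the goat. If the allele leaves an N-terminal fragment, even a couple of dozen residues fused to EGFP, the goat could detect that and make every green cell look positive. In that case, choose the C-terminal monoclonal, with a mouse-on-mouse blocking kit and an isotype-specific secondary. If it makes a full-length EGFP fusion, none of the three can be relied on to distinguish tagged from native protein.

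With the goat, start with 10 µm sections from tissue fixed in 4% paraformaldehyde for about two to four hours at 4°C. Block in 5% donkey serum with 0.1% Triton X-100, avoiding goat serum, and try 1:100, 1:250 and 1:500 overnight at 4°C. Use cross-adsorbed donkey secondaries throughout, with the target in far red, well away from GFP. Include wild-type testis, where the stain's subcellular pattern should match the knock-in's, and a section without the goat primary. Score only within tubules, since Leydig cells autofluoresce. If staining is weak, five minutes in 1% SDS is a useful heat-free retrieval.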